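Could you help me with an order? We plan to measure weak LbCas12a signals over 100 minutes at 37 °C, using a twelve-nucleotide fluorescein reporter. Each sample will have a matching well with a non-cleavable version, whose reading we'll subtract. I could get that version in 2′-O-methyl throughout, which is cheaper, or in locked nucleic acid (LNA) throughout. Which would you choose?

Your subtraction assumes that a small alteration stops a process altogether. Such changes often leave some activity, which a sensitive measurement then records under the wrong heading. In movement research, people told to stop aiming deliberately probably still aim a little, and that remnant gets scored as unconscious learning.

Here the modification is the instruction to stop, and any cutting that continues gets scored as background. You would subtract real activity and underestimate your positives.

Choose LNA. Activated LbCas12a can cleave reporters fully modified with 2′-O-methyl, and phosphorothioate ones too, so their fluorescence climbs. Among the three, only LNA gives complete protection, which is an empirical finding that you couldn't read off a catalogue. Specify it at every nucleotide, since leaving some DNA merely slows the cutting or moves it.

Not all labs see the same thing, so try your batch first. Follow 200 nM reporter with 50 nM each of enzyme and guide, with and without 20 nM target, for 150 minutes. The two LNA traces should agree within noise while a plain DNA reporter rises steeply with target. Then confirm on a denaturing gel that the strand remains full length.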